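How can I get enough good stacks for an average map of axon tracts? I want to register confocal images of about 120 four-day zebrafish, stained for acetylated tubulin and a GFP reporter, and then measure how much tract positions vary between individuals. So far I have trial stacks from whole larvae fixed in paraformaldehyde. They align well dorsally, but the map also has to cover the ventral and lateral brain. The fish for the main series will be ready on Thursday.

Fix Thursday's fish in 2% trichloroacetic acid (TCA), which lets you free all the brains together with collagenase. Your map depends on isolated brains, since registration cannot recover tracts obscured by eyes, jaw and gills. Paraformaldehyde and manual dissection would get you there in about ten hours of forceps work. TCA fixes without cross-linking, which is probably why the bodies digest so readily, so do not assume your existing samples will do the same.

Prepare the TCA in PBST, meaning phosphate-buffered saline (PBS) containing 1% Triton X-100. Leave anesthetized larvae in it for several hours on the bench or overnight at 4°C, then rinse several times with PBST. Rock them in collagenase at 1 mg/mL in PBS for 10–20 minutes. When they begin to disintegrate, and no later than 20 minutes, stop with several PBST rinses. Tip them into a Petri dish of PBST, swirl gently, and pick out the brains from among the loose eyes and debris.

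Skip methanol and proteinase K. Give the brains an hour in PBST with 5% normal goat serum and 2% bovine serum albumin, then a night at 4°C in anti-GFP and anti-acetylated tubulin, starting at 1:1,000. Wash, and give them another night at 4°C in secondaries at 1:500. Mount in PBS in a well cut from stacked electrical tape, just deep enough that nudging the coverslip rolls each brain into your standard orientation.

Preparation damage could masquerade as individual variation in your map, and quality relative to dissection has not been measured. Rehearse on a few larvae at room temperature, digesting for 10, 15 or 20 minutes. Choose the time giving the most intact brains per larva with unbroken commissures, and shorten it if brains fragment. Register on the tubulin channel, because TCA blurs bright-field landmarks. It also spoils some antigens, so check any additional antibody against paraformaldehyde-fixed controls.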